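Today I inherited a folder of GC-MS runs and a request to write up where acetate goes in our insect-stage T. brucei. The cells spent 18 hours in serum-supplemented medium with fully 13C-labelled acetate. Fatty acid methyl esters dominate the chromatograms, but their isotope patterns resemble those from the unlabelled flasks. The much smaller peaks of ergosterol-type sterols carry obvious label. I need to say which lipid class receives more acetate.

Normally I would rank the classes by enrichment, but enrichment divides incorporation by pool size. Those huge fatty acid peaks may be largely scavenged material, burying new label in natural 13C background. With five to ten times the pool, equal input gives a fifth to a tenth of the excess. I will write "below detection" and repeat with [1-14C]acetate, which has negligible background. After separating the classes by thin-layer chromatography, I will divide each band's dpm by the medium's dpm per nmol of acetate, then compare per hour and per cell.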